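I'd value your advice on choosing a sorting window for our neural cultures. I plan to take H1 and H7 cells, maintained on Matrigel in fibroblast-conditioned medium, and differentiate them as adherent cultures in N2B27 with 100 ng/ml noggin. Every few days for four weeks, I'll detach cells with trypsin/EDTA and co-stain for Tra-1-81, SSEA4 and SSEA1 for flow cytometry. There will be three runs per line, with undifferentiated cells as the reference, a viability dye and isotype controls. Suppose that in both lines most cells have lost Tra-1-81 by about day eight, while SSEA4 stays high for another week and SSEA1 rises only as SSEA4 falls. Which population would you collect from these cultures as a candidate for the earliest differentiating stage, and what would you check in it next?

Tra-1-81 goes first and SSEA1 arrives late, so the earliest change you can sort on lies between them. Might that order be peculiar to noggin in N2B27? Possibly, but you're collecting from these very cultures, and it holds in both lines, so that doesn't affect the choice. Waiting for SSEA1 would give you a later stage. I'd collect live Tra-1-81-negative, SSEA4-positive, SSEA1-negative cells at about day eight. Then compare their OCT4, NANOG, PAX6 and SOX1 with undifferentiated and later SSEA1-positive cells, expecting pluripotency genes to be falling and neural genes rising. Co-stain for OCT4 and PAX6 in individual cells, and replate some to check that they go on to make neural progenitors.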